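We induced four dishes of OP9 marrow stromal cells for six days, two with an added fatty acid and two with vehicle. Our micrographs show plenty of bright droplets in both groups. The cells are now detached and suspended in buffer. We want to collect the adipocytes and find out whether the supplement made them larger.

A cell with lipid volume fraction f has a density near 0.91f + 1.06(1 − f) g/mL, so floating requires f above about 0.4. Visible droplets therefore cannot guarantee that skimming will work. Expect your OP9 pellet to hold every stage, roughly 7–40 µm, with many cells above 35 µm. Density is an untested explanation for this, and nobody knows why human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can instead yield floating adipocytes. Spin gently and inspect both fractions before discarding either. Harvest and wash any floating layer, and sort gently by size if adipocytes pellet or you need defined sizes.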